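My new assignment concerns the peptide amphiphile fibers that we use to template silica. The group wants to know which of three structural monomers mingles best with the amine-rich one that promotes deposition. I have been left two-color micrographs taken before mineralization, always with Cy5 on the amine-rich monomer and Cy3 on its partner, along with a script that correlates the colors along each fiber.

I cannot count on identical labeling to cancel dye effects. Interchanging the colors can move the average correlation and reshape its distribution, even with 5 mol% labels distant from the β-sheet. Whether ours are that sensitive is unknown, so I will image both versions and compare them unpooled. A reordering, or a shift resembling the differences between partners, rules out ranking by microscopy. My qualitative verdict will rest on untagged fibers, where nonadditive circular dichroism and converging hydrogen/deuterium exchange of the two monomers, resolved by mass, would together indicate mixing.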